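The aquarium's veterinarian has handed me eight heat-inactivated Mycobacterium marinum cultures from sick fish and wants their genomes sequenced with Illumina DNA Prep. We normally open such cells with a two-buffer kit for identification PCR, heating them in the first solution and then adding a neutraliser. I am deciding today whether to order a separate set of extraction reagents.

That neutraliser signals alkaline lysis, which looks fatal for tagmentation because it denatures DNA. However, purified GenoLyse extracts from tuberculosis cultures can match CTAB, so I should test before ordering. I will precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol, wash and redissolve it, and clean it with equal-volume AMPure XP. Each reagent and species needs its own check, since Xpert buffer fails despite high yields. I will screen with a 600 bp PCR, then judge pilot libraries by mapping and depth.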